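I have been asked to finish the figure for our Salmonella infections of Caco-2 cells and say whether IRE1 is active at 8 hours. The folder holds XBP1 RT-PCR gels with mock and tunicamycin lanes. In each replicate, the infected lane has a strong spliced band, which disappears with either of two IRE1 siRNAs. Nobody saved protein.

I would normally read activity from splicing, whose weakness is that it can miss active IRE1. If infection depletes the ligase RTCB, cut transcripts go unjoined while phosphorylated IRE1 may still signal to JNK. Reports of this vary, so a flat lane would need checking with RTCB and phospho-IRE1 blots from 1 hour.

My infected lanes contain spliced product, though. Ligation evidently works, and the knockdowns tie the product to IRE1. I will calculate spliced ÷ (spliced + unspliced), compare it with mock, and report the RNase as active at 8 hours. These gels are enough.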